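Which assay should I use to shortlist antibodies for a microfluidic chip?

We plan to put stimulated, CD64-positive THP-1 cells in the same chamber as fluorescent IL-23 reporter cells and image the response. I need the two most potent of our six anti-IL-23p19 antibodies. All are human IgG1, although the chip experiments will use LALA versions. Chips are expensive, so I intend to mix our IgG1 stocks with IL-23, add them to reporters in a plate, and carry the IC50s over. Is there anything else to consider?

Yes, the Fc change matters here. Wild-type and LALA anti-IL-23 antibodies neutralize premixed cytokine equally well, but with CD64-positive THP-1 producers in the well, the wild type is about 5 to 20 times more potent. That advantage requires an Fc that can bind Fcγ receptors. My own guess is that antibody held on CD64 catches IL-23 as it leaves the cell. Your planned assay has no producers and would miss the difference, so I would do this:

1. Obtain matched wild-type and LALA versions of each candidate, plus an isotype control.
2. Prime the THP-1 cells overnight with 10 ng/mL IFNγ. Stimulate some with R848, without antibody, and collect their cell-free conditioned medium.
3. Prepare dilutions wide enough to reach both plateaus. Neither version can be counted on to keep its premix IC50, since the gap might reflect a wild-type gain, a LALA loss or both.
4. In a 96-well plate, start with 250,000 producers, 20,000 reporters, antibody and 8 µg/mL R848 per well. Keep each antibody pair on one plate. Read when the antibody-free signal peaks, at around 16 hours, checking the timing for your fluorescent reporter.
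5. Premix the same dilutions with conditioned medium, add them to the same reporter line, and read at around 5 hours.
6. Fit the curves and divide the LALA IC50 by the wild-type IC50 within each assay. A ratio near one in the premix and well above one in co-culture reveals an Fc contribution.
7. If the chip medium will contain human IgG, include it in the comparison, as it may compete away the advantage.

A chamber, especially under flow, may behave differently from a well, so spend a few chips on one matched pair too. If the versions agree throughout, shortlist by premix. If they separate only with producers present, choose your two antibodies from the LALA co-culture curves.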